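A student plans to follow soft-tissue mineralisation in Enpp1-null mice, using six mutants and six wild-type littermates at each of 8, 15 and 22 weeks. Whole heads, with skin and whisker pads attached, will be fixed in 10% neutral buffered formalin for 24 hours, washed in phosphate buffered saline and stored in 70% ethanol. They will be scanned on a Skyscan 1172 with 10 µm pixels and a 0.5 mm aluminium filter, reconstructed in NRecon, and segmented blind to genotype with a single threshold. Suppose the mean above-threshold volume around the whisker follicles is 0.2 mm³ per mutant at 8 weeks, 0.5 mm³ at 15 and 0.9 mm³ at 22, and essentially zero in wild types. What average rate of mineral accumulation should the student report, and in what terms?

Micro-CT maps X-ray attenuation, and calcium phosphate attenuates far more strongly than skin or the keratin of whiskers. A single threshold therefore gives the volume of mineralised tissue. At 10 µm, a volume of 0.2 mm³ contains about 200,000 voxels, so the measurement is well above the resolution limit. Neutral formalin followed by ethanol preserves the mineral.

A scanning artefact, such as beam hardening or streaking from nearby teeth, would have to appear at the follicles only in mutants and grow with age. Wild-type littermates have similar skulls, undergo the same processing and blind segmentation, and give essentially zero. The whisker follicle capsule is also a characteristic site of mineralisation in Enpp1 deficiency, where a shortage of pyrophosphate permits deposition. The signal can be accepted as mineral.

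The average rate is (0.9 − 0.2) mm³ divided by (22 − 8) weeks, or 0.05 mm³ per week. The two intervals give about 0.04 and 0.06 mm³ per week, although the means alone cannot establish acceleration.

The student should report that mean mineralised volume around the whisker follicles increased by about 0.05 mm³ per mutant per week between 8 and 22 weeks, with essentially none in wild types. This is a cross-sectional rate from separate groups of six mice, expressed as above-threshold volume, and should be given with the threshold and a confidence interval from regressing individual volumes on age.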